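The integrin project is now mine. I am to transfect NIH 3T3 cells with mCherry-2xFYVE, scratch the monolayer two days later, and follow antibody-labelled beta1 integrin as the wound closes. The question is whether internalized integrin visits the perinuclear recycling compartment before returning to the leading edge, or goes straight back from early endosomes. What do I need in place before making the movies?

The natural first move is to choose dim cells and run a transferrin recycling curve. That would reassure me too easily. Balb 3T3 cells expressing this probe for two days release transferrin normally despite losing the central Rab11a compartment, and even the dimmer ones lose their central transferrin receptor. The effect requires PI3P binding; my own hunch is that the probe crowds out proteins that build the compartment. Should NIH 3T3 respond similarly, I could mistake an artefact for a direct integrin route.

So I need pictures first. At my intended dose and time, I will load labelled transferrin for 45 minutes, stain Rab11a, and take confocal stacks. For a few dozen red cells, dim ones too, I will record whether each marker clusters next to or under the nucleus. Untransfected neighbours, plain mCherry and double C215S probe provide the baseline.

Excess cluster loss means trying less DNA or an earlier scratch, then rescoring. If nothing matches the baseline, I will follow integrin without the probe and stain EEA1 at fixed time points.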